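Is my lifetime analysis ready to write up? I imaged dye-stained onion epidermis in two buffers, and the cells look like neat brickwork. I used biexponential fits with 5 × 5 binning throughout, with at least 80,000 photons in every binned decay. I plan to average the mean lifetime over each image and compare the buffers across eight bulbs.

A hasty analysis can understate lifetimes when binned decays contain just a few hundred photons, perhaps because late arrivals are scarce. That is when fitting one summed histogram per cell can give longer values.

With 80,000 photons per decay, you have no such shortage, so go ahead. Average τm = a₁τ₁ + a₂τ₂ over each image, using fractional amplitudes, and compare buffers with bulbs as your replicates. Experience with fitting bias varies among labs, so give your residuals the usual check, then write it up.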